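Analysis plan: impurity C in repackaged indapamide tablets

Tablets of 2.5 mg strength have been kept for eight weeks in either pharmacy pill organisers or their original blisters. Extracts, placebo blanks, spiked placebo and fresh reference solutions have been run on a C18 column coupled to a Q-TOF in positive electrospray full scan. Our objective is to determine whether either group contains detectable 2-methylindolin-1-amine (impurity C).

We will screen primarily at m/z 147.0917 ± 0.003, corresponding to [M+H−2H]⁺. This easily oxidised amine can appear mostly in that form, so searching only for [M+H]⁺ would risk false negatives. The latter, at 149.1073, will be extracted separately as support but will not be required near the detection limit.

A positive result must match the reference retention time, because the degradant 2-methylindol-1-amine gives an ion of identical formula. As this ion choice rests on limited evidence, we will reverse it if 149.1073 gives reproducibly better signal-to-noise in spiked placebo.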